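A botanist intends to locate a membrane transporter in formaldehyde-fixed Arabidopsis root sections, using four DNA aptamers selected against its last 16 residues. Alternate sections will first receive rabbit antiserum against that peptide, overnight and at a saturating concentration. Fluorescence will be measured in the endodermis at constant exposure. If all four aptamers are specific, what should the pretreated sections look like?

The prediction depends on whether two reagents that share a target also share a site on it. Saturation fills every site that a blocker recognises, but may leave neighbouring ones vacant. Sixteen residues can accommodate two linear epitopes, and the antibodies may crowd onto the more immunogenic one. Aptamer selection has no such preference.

Thus any aptamer overlapping the antibodies should give dimmer sections, while one binding elsewhere could stain as brightly as ever. Whether this particular serum leaves a gap cannot be known beforehand, but a botanist expecting four dark slides risks discarding a useful probe.

Even a polyclonal block can miss a specific aptamer, so a bright section calls for two further measurements. To look for simultaneous binding, incubate antibody-coated protein A beads with or without 3 µM peptide, and then with 1 µM aptamer, allowing an hour and three washes for each. Real-time PCR of the eluates should show peptide-dependent recovery for an aptamer with its own epitope, and background for a blocked one. To test the root signal, premix 250 nM aptamer with a 50-fold molar excess of a soluble recombinant fragment containing the peptide. This should reduce its staining and spare that of an unrelated aptamer.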